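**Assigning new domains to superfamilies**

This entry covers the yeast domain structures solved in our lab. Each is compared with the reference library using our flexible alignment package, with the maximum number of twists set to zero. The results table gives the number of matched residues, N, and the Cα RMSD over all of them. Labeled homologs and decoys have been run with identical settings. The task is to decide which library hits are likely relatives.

1. Note how the superposition was made. RMSD loses discriminating power when an aligner moves fragments independently, because unrelated domains can then be bent into agreement. With zero twists, each pair receives one rotation and translation, so that problem cannot arise here.

2. Use the reported RMSD as it stands. It already describes a rigid fit of all matched residues, and refitting them would return the same value.

3. Calculate s = RMSD − mN, with lower scores favoring homology. Length belongs in the score because short matches easily achieve small deviations.

4. Set m and the threshold from the labeled pairs, rejecting as many decoys as possible at 90% sensitivity. This ties the rule to our own settings.

5. Test on superfamilies left out of training, keeping sequence-similar decoys apart from random pairs. Random pairs are easier to reject and would inflate the result.

6. Apply the threshold and view borderline hits. A true relative with a large hinge motion can score badly, while an unrelated domain with the same fold may score well.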